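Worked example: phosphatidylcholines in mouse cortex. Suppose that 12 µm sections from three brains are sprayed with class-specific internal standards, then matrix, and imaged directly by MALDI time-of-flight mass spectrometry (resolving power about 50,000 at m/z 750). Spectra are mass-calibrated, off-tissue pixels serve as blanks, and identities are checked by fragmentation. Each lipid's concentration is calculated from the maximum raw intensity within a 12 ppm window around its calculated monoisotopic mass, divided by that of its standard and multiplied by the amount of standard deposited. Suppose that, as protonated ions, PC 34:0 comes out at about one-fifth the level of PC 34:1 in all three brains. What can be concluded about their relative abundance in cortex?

Let's put the masses on the board. Protonated PC 34:1 is at m/z 760.585 and PC 34:0 is at 762.601. But PC 34:1 containing two carbon-13 atoms sits at 762.592, only 9 mDa, or about 12 ppm, below our target. At a resolving power of 50,000, peaks are about 15 mDa, or 20 ppm, wide at half height. The two therefore merge, and a narrow extraction window cannot separate them.

How much does that matter? With 42 carbons, the M+2 peak is roughly 11 to 12% of its monoisotopic parent, while our whole apparent PC 34:0 signal is 20%. Because the peaks are offset, we shouldn't subtract all of it. Assuming Gaussian shapes, the interfering peak contributes about 40% of its height at the exact PC 34:0 mass, and more towards the lower side of the window, where the merged maximum lies. Roughly, a true ratio of 0.14 to 0.15 would give the observed 0.20. Even with no PC 34:0 at all, we would read about 0.1.

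Do our checks protect us? The class standard corrects ionisation, but cancels none of this overlap. Off-tissue pixels contain no PC 34:1, and fragmentation gives the phosphocholine ion from both lipids. All three brains would share the same bias, so their agreement doesn't help either.

We can conclude that PC 34:1 is much more abundant, and that PC 34:0 is probably present, since the signal exceeds what the isotope peak alone would give. We cannot take one-fifth as their true ratio. It is more likely around one-seventh, meaning PC 34:0 is overestimated by roughly 30 to 45%. For a reliable figure, we should fit the overlapping isotope envelopes using the measured peak shape, or separate the lipids by LC-MS of an adjacent section.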